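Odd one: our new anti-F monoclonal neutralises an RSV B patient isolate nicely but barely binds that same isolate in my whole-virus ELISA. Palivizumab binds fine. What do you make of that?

My best bet is that your antibody is prefusion-specific and the ELISA is presenting mostly postfusion F. Neutralisation depends on prefusion F on infectious virions, but heating, freeze-thawing, inactivation and coating can all deplete it, as can a day at 4°C in some patient isolates. Palivizumab binds site II on both forms, so it wouldn't reveal the loss.

The quickest check is to stain live, unfixed cells infected with that isolate and read them by flow. In parallel, run a prefusion-specific control such as D25 on your ELISA plate and the cells. If both antibodies bind cells but miss the plate, the antigen preparation is responsible. Choose a control that neutralises your isolate, since some B strains escape particular prefusion antibodies.

If you refrigerate the virus or plates overnight, try coating fresh virus in PBS for one to two hours at 20°C and using the plate immediately. Cold sensitivity varies by isolate and may differ on plastic, so compare this with your usual method using all three antibodies.

If the control binds the plate well, check your secondary, especially if the new antibody isn't human IgG1 like palivizumab. Coat the antibody directly and see whether the conjugate detects it. Less likely, a fast off-rate is costing you signal during washing, so titrate up to about 10 µg/mL with shorter washes.

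For routine binding, I'd switch to stabilised prefusion F from subgroup B, with postfusion F alongside. If you need the isolate itself, capture fresh, unheated virus without detergent or prolonged refrigeration. Should your antibody bind cells but miss recombinant prefusion F too, keep the cell assay, as the epitope may require the native trimer.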